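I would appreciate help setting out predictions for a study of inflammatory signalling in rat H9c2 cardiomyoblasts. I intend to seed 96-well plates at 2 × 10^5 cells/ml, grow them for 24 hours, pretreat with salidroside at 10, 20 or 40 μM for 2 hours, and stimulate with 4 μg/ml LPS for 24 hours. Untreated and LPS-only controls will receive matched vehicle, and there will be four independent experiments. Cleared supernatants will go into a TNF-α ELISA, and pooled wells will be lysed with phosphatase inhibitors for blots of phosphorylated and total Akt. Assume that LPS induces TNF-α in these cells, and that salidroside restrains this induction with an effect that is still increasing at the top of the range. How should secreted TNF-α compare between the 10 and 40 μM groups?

Let's follow the TNF-α from the cell to the plate reader. Assuming 100 μl per well, we seed about 20,000 cells. LPS drives transcription, the protein reaches the membrane as a precursor, and a protease releases it into the medium. Some stays on or inside the cells, but our premise is that salidroside restrains induction, so we have less entering this route as the dose rises.

At the source, we should ask whether 40 μM simply leaves fewer healthy cells. To mimic a fall of, say, a third, it would have to disable roughly a third more of the culture than 10 μM does. Salidroside is a polar glycoside that cultured cells generally tolerate well at tens of micromolar, so damage on that scale is unlikely. Protein yield from the pooled wells gives us a rough check at no extra cost.

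Once released, TNF-α can bind receptors, be degraded, stick to plastic or dissociate from its trimer. Clearing the supernatant then removes whatever is attached to cells and debris, and the ELISA counts the remaining soluble protein that its antibodies recognise. To reverse our ranking, these losses would have to be substantially greater at 10 than at 40 μM. With the same medium, timing and handling, we expect similar fractional losses, and we have no good reason to think salidroside disturbs antibody binding.

So we predict less secreted TNF-α at 40 μM than at 10 μM. LPS alone should be highest, followed by 10, 20 and 40 μM, with the top dose probably still above the untreated baseline. We cannot specify the size of the gap, and four times the dose need not give four times the inhibition. The blots will tell us whether Akt phosphorylation changes alongside the suppression, though they cannot show that Akt causes it.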